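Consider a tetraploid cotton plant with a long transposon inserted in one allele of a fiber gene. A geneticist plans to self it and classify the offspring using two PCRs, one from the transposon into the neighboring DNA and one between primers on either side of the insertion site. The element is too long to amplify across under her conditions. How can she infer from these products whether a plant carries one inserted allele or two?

The natural first move is to equate each band with an allele, so that two bands mean one inserted copy and one intact copy. To see when that holds, consider the available templates.

A noncarrier has two intact targets, a hemizygote has one, and a homozygote has none. All three also contain related sequences, including any homeolog in the other subgenome. Primers can give the correct product whenever an intact target exists, yet amplify a same-sized relative when it is gone. The resulting miscalls are documented at one T-DNA site in hexaploid Camelina. In cotton they are a possibility to check, and the checks follow from the templates.

First, selfing gives an expected ratio of 1:2:1, so homozygotes make up (1/4)/(3/4), or one third, of carriers. Genotype at least 12 carriers, since the chance of including no homozygote is then at most (2/3)^12, under 1%. If about a third lack the flanking band, keep the assay.

Second, hidden homozygotes and absent homozygotes both leave that class empty. Only the identity of the band separates them. Because that identity can depend on the plant's genotype, it must be read in each plant being called. When the class is scarce or empty, sequence both products from every two-band plant, and a wild-type flanking product.

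Third, the genomic part of the junction read comes from the true site and therefore supplies the reference. Align each flanking read to it across bases that distinguish the copies. A match supports hemizygosity. Consistent mismatches, when the wild type matches, imply an off-target band and a probable homozygote.

Fourth, off-target products call for more selective primers, with both additional 3' mismatches to the homeologs and a wider interval. Loss of the band then means homozygosity, provided the wild type and on-target siblings keep it.

Finally, if every carrier reads on target, false bands cannot account for the shortage. Suspect an abnormal insertion and seek another insertion allele.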